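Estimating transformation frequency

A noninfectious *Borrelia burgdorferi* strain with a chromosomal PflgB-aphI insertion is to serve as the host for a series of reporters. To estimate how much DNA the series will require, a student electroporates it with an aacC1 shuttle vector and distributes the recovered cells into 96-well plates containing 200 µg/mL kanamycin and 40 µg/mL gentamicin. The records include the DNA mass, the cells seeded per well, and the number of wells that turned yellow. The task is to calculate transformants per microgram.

Well counts measure transformation only if untransformed cells cannot grow. That condition is doubtful here. PflgB-aphI can raise the minimum inhibitory concentration (MIC) of gentamicin about fourfold, from roughly 20 to 80 µg/mL, so the host alone may turn a well yellow at 40. Repeat the selection with at least 80 µg/mL gentamicin and the same kanamycin dose, after calibrating it as follows.

1. Grow the aphI host itself, an unmarked strain, and an established aacC1 strain. The host is the essential culture, because an unmarked strain can understate the dose required.
2. Prepare duplicate twofold gentamicin series, for example from 10 to 640 µg/mL final, along with drug-free wells. Each well receives 100 µL of double-strength drug and 100 µL of culture at 20,000 cells/mL.
3. After at least four days at 34°C in 5% CO2, inspect five or more dark-field views per well. A single motile spirochete counts as growth.
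4. Incubate for several more days. The MIC is the lowest concentration at which the medium remains red and contains no motile cells.
5. Select at or above the host's MIC and well below that of the aacC1 strain, which should tolerate several hundred µg/mL. Twice the host's MIC, typically 160 µg/mL, is a sensible but unvalidated allowance for larger inocula and longer incubation.
6. Carry a no-DNA control at matching density through the whole selection, and verify the construct in positive wells by PCR.

These doses rest on limited evidence from liquid culture, so recalibrate for each background, cassette, or plating medium. Existing candidates can be passaged beside the host at the higher dose and checked by PCR, but the original counts should be set aside.

Once the control stays blank, calculate the mean transformants per well as −ln(fraction of negative wells). Multiply by the number of wells, then divide by the fraction of the electroporation plated and the micrograms of DNA. Division during recovery will inflate this estimate.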